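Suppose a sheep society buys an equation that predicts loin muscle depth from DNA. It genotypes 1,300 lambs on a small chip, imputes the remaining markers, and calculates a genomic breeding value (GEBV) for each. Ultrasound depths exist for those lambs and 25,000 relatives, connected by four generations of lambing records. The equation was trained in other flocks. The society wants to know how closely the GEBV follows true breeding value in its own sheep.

With perfect genotypes, summing marker effects would give a purely additive value g. Imputation adds error, and mistaken parentage makes some real inheritance disagree with the pedigree matrix A. What we observe is therefore

GEBV = mean + g + e,

depth = fixed effects + a + ε.

The accuracy we want is r = cov(a,g)/√[var(a) × var(g)].

Define GEBV heritability as h² = var(g)/[var(g) + var(e)]. Setting var(e) to zero pushes the noise into var(g), raising it to roughly var(g)/h². Independent noise leaves the numerator alone, so the estimate becomes about r√h², a loss of around 30% at h² = 0.5.

A lamb with the wrong recorded sire also departs from its supposed family in both observations. This can make cov(e,ε) positive, and omitting that term should inflate the numerator.

It follows that we should estimate var(e), var(ε) and cov(e,ε) by bivariate REML, with genetic covariance G ⊗ A and G unstructured. Start from univariate variances, giving e at least 5% of GEBV variance. Fix var(e) near zero and drop the residual covariance only if var(e) converges to zero.

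Report r and h² with standard errors. This argument is approximate, so check the actual shift by also fitting the constrained model.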